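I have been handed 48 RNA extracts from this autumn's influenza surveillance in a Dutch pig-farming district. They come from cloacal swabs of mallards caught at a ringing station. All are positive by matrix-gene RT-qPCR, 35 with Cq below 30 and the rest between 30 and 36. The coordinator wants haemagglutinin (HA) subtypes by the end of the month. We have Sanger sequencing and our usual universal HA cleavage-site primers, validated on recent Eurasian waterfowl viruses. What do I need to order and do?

My first question is whether these primers fit the viruses likely to be in the tubes. A universal pair validated mainly on bird viruses can miss most European swine samples, even strong positives, probably because the pig lineages have diverged at the binding sites. For pig swabs, I would align each circulating lineage and pool one short-amplicon pair per lineage.

These swabs came from mallards, though. The neighbouring farms don't change that, and Eurasian waterfowl viruses are just what our primers were validated on. I have no reason to design anything new, so I will use the usual procedure.

1. I will sort the extracts by Cq and start with the 35 stronger ones, keeping the RNA cold and avoiding repeated thawing.
2. I will run the universal one-step RT-PCR with its validated concentrations and cycling programme. Each run gets a known avian positive, an extraction blank and a no-template control.
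3. I will check the products on a gel, accepting the run only if the positive gives the expected band and the negatives are clean.
4. I will purify bands of the right size and sequence both strands.
5. I will trim primers and poor bases, build each consensus and assign its subtype against current avian references. Overlapping peaks could mean a mixed infection, which is common in ducks, so I will flag those for subtype-specific testing. Any H5 or H7 goes promptly to the national reference laboratory.
6. I will then try the 13 weaker extracts, repeat failures once, and report any remaining as influenza A positive with HA undetermined.

I expect the losses to fall mainly among the weak samples. If several strong ones fail, I can amplify another segment to check their RNA before questioning the primers. For now, my order is just enzyme mix, purification columns and sequencing reactions.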